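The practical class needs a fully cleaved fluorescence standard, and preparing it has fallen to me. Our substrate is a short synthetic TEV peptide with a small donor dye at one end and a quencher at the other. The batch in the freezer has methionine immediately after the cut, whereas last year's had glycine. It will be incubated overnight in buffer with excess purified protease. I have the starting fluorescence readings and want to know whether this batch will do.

What matters most is checking whether access or enzyme supply will limit cutting. Methionine becomes costly when cleavage is already slow, as it can be beside a folded domain in cells. That situation calls for glycine and a charged spacer. My substrate is a short peptide with nothing folded nearby, and it gets excess enzyme all night, so the ordinary in vitro tolerance applies. I will use this batch unchanged, confirm that fluorescence has levelled off and does not rise with fresh enzyme, and take that reading as the fully cleaved standard.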